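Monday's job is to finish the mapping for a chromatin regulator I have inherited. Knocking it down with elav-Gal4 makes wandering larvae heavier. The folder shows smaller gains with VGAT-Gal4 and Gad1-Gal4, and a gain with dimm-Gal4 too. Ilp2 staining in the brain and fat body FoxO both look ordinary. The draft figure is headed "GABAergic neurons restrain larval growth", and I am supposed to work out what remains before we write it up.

That heading leans on two drivers agreeing, yet they cover different larval cells, and only some of those contain GABA. VGAT-Gal4 reaches the insulin-producing cells (IPCs), as does dimm-Gal4, while Gad1-Gal4 misses them. I could be looking at two sites. The ordinary insulin readouts don't settle it, because IPCs seem able to change size by other routes.

I'll stain reporter crosses for Ilp2 and GABA from when the weights separate, and set up Ilp2-Gal4 knockdown, remembering its faint nerve cord expression. The decisive crosses put Ilp2-LexA and LexAop-Gal80 into the VGAT and dimm knockdowns. I'll weigh these beside the unprotected versions and matched controls, keeping the sexes apart.

If the excess weight vanishes, IPCs are implicated, and if it is untouched, I look elsewhere. A partial drop suggests several sites, but only once I've seen the protein restored in IPCs, especially as this subtraction isn't established for these drivers. Should Ilp2-Gal4 and Gad1-Gal4 each give part of the gain, I'll compare them combined against elav-Gal4. For now, the heading says "Gad1-Gal4-expressing cells".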